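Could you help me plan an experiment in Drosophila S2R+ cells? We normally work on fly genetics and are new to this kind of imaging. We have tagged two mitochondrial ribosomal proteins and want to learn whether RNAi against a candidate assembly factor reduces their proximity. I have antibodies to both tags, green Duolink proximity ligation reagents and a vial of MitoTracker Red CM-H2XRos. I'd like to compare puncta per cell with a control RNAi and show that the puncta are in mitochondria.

Your puncta will be amplified DNA products, formed where two antibody probes bind close together. Loading your MitoTracker before fixation can reduce how many are detected. Uptake depends on membrane potential, which your RNAi may alter, so staining both groups could skew the comparison.

For each RNAi and replicate, seed one coverslip set for counting and another for location. Keep the counting set dye-free, along with its primary-omission and untagged-cell controls. Load only the location set, starting with 500 nM for 30 minutes. Fix both in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100 and run the assay together.

Count dye-free cells in maximum projections of whole-cell stacks, using one threshold set from the controls, and divide puncta by nuclei. Use single planes of stained cells for overlays.

Measure mitochondrial volume in the stained set, or area by immunofluorescence on extra coverslips if potential differs. If content changes, also divide mean dye-free counts by mean content per cell.

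The evidence for this loss is thin, so check its size in fly cells by imaging stained and unstained coverslips identically.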